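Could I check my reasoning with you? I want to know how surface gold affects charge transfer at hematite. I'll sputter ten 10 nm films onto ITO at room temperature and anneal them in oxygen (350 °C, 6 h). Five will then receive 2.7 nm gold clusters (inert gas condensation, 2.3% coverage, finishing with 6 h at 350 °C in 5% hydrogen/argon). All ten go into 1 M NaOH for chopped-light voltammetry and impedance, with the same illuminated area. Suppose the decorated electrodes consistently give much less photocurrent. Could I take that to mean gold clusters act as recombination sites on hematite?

The comparison depends on both sets having the same hematite underneath, so I'd look at everything the decorated five receive. Along with gold, they get six hours at 350 °C in 5% hydrogen, while the controls finish in oxygen.

Cluster landing itself worries me little. Inert gas condensation is normally gentle, and 2.3% coverage should neither damage much of the film nor shade enough of it to explain a large loss of photocurrent.

The hydrogen anneal is much more serious. Dry hydrogen at that temperature can reduce hematite to magnetite, and a 10 nm film has essentially no bulk to protect. Mild reduction can improve hematite by adding donors, but six hours on so thin a film is likely to go well beyond that, and gold may assist the reduction. Magnetite is conductive and a very poor photoanode, so even partial conversion could remove much of your photocurrent. The ITO may also begin to reduce, changing the back contact. Impedance would not rescue the interpretation, because these changes also alter the fitted resistances and capacitances.

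So no, you couldn't conclude that gold acts as a recombination site. The likeliest cause of a large drop is a reduced iron oxide film, and I would expect a drop even without gold. Add gold-free films that go through the same chamber exposure and hydrogen anneal, and compare Raman and absorption spectra before and after, looking for loss of hematite bands and a magnetite band near 670 cm⁻¹ at low laser power. Better still, omit the hydrogen step, or finish both sets with the same oxygen anneal and check that the clusters haven't coarsened. If gold still lowers the photocurrent on matched, verified hematite, recombination becomes a reasonable hypothesis to test with transients and impedance.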